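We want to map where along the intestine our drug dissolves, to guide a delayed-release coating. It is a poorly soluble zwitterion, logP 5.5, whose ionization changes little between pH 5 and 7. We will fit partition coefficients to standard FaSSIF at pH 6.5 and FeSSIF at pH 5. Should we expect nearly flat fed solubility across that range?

You are extending a fit from a stripped-down fluid to a fuller one at other pH values. An equation that tracks only the solute's ionization will miss any response of the carrier itself.

At fixed bile concentration, your model should look flat. Real micelles also contain fatty acids, though, so you could choose the wrong release site.

Oleic acid with cholesterol can lower a lipophilic zwitterion's fed solubility about fourfold near pH 5, yet raise it nearly as much at pH 6–7, possibly through micelle charge. Fasted solubility can halve, making standard fasted predictions optimistic. This is known for just one compound, so measure yours with and without oleic acid and cholesterol. Use 0.53 and 0.027 mg/mL in fasted medium at pH 6.5, and 6.5 and 0.72 mg/mL in fed medium at pH 5, 6.5 and 7. Fit each pair separately, and use the higher fed pH values to see where the fits fail.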